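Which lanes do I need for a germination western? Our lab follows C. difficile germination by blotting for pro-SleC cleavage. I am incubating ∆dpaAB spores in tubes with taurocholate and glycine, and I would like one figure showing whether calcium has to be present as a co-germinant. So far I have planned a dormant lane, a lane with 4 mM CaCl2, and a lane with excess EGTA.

The deciding lane is missing: germinants in plain buffer, with neither CaCl2 nor chelator. Cleavage there shows that the calcium signal is unnecessary. Excess EGTA cannot tell you this, because it also removes the micromolar traces that germination apparently depends on, possibly as a cofactor.

To examine those traces, blot a separate 0–50 µM EGTA series and pick the first dose that mostly prevents cleavage, often around 5 µM. Then load untreated, EGTA-only, equimolar-calcium-only, and combined samples. If calcium restores some cleavage but adds nothing by itself, a distinct trace role is supported.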